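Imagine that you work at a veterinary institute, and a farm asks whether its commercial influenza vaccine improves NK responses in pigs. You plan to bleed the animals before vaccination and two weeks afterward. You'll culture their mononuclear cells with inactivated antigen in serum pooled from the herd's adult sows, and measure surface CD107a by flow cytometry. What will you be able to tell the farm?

The usual approach takes unchanged degranulation to mean an unchanged NK response, but it never tests the vaccinated animal's own antibodies. In adult humans, IgG in pooled serum supports influenza-induced CD107a before vaccination, and the signal barely grows afterward if the serum stays the same. That can happen with previously exposed donors, which gives you a reason to check your pigs, particularly as results vary from one laboratory to another.

So take a few animals first. Pass some sow serum over protein G, confirm antibody removal by anti-influenza ELISA, and compare intact with depleted serum, with and without antigen. Stain for IFN-γ as well. If CD107a drops and IFN-γ holds, IgG is supporting degranulation, and IFN-γ in fixed serum is the first cellular readout to try. If IFN-γ moves too, compare bleeds only within one medium.

Next, give each pig's baseline cells its own plasma from before and after vaccination, and read CD107a. If nothing changes, vary the timing and antigen form. Then give the farm separate answers about the cells and the antibodies.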